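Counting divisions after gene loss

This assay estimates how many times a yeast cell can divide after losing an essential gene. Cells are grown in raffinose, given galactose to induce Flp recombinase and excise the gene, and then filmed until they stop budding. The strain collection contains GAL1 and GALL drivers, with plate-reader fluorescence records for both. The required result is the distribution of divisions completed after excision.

1. Select the driver by its leak in raffinose. Cells that excise early use up their remaining protein before filming, so their division counts come out too low.
2. Use only records from verified single-copy reporters without degrons, or collect new ones. Unstable reporters conceal weak expression, and glucose readings conceal differences in repression.
3. Subtract the signal of reporter-free cells in each medium. Divide the corrected raffinose value by the corrected, fully induced GAL1 value to put both drivers on one scale.
4. Default to full-length GAL1. GALL has about one-fiftieth of its induced strength but more raffinose leak, probably because truncation splits the Gal4 site pair that Gal80 needs for complete repression. Limit Flp with a shorter pulse if necessary.
5. Store the strain on glucose. Assay excision after preculture and in an uninduced endpoint control, because fluorescence does not give recombination rates. If excision is appreciable, shorten the preculture or add a second control over Flp activity.
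6. Establish when excision occurs after induction, and count divisions from that point.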